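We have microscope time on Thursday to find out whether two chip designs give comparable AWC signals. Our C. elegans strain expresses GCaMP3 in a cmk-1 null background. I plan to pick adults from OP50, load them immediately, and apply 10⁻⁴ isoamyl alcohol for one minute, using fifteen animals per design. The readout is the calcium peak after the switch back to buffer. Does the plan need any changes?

Loading directly from a lawn would be a concern with wild-type adults, whose AWC removal response can disappear when they are fed. Your strain lacks CMK-1, however, and these mutants respond robustly whether fed or starved. You can pick and image as planned, without adding a starvation period.

Alternate the designs through the session, keeping worm age, loading time, illumination and odor solution the same. For every recording, take F₀ from a fixed baseline window and compute ΔF/F₀ = (F − F₀)/F₀. Measure the peak over a fixed period after removal. Include buffer-only switches in both chips, since each may have its own movement artifacts and even noise has a positive maximum. Show the individual peaks, and report the difference between the means with a confidence interval.

Reports on feeding effects are not uniform across labs, so check in your first recordings that odor removal stands out from the buffer switch. Your conclusion will concern chip performance with this strain, and the amplitudes should not be used to predict those of fed wild-type worms.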